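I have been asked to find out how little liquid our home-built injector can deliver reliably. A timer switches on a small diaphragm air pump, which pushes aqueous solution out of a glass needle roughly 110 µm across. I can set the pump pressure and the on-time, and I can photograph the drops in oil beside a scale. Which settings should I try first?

I'll begin at maximum pressure and 10 ms, with no restrictor, then trim 1–2 ms at a time and keep the shortest pulse whose replicate volumes (V = πd³/6, from diameter d) agree. Something near 25 nL is plausible.

Turning the pressure down is tempting, but would probably double my minimum. The pump must spin up and overcome surface tension at the tip, and a weak drive ejects erratically until the pulse is long enough to make a bigger drop. That explanation is unproven and rigs differ, so I'll check a lower pressure too.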